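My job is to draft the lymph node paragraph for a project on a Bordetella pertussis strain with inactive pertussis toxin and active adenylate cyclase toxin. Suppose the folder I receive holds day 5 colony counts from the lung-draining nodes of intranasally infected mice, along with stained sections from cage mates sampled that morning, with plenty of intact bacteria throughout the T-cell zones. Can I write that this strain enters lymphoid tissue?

Colony counts like these come from grinding up a node with its capsule and whatever still clings to it, then plating the mixture. The number measures living bacteria and keeps no record of their position. That becomes a problem when plates are the sole evidence for entry, since some strains with working pertussis toxin give good day 5 growth while appearing only on or around the node in sections.

In my case, position has been observed directly. The sections come from the same infection and the same morning, the organisms are intact, and they lie among the T cells. This also fits the known behavior of a strain with this toxin profile. I have no empty interior to question, so cutting further sections in search of rare bacteria would not change the answer. Plating trimmings would not change it either.

I will write that the strain enters the lymphoid tissue by day 5, cite the images for location, and give the colony counts beside them as the viable burden of the whole node.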